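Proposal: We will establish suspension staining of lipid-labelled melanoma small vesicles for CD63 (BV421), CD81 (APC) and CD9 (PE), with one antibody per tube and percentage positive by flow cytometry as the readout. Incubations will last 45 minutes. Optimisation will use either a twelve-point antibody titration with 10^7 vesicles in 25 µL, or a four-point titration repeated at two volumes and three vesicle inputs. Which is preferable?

Review: Spillover between antibody fluorophores needn't concern us, as each has its own tube.

The first design explores one variable finely while freezing the others. A plateau found that way shows only that this variable has stopped helping. Labelling may remain limited by something that was never varied, however smooth the curve.

The frozen variables here are volume and vesicle number, and the titration could certify a CD63 protocol that misses most detectable positives. At this input and 10 µg/mL, the CD63 percentage in 25 µL can be about a quarter of that in 100 µL, and twice the concentration may bring no real improvement. CD81 and CD9 don't share this sensitivity, whose cause is unresolved.

Please adopt the second design for every antibody. Use 2.5, 5, 10 and 20 µg/mL, in 25 and 100 µL, with 2.5 × 10^6, 5 × 10^6 and 10^7 vesicles. Include isotypes at each concentration, since background can grow with dose. Compare percentages, because intensity can stay level while they change. Then select the least expensive condition that isn't improved by adding antibody, enlarging the reaction or lowering the input.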